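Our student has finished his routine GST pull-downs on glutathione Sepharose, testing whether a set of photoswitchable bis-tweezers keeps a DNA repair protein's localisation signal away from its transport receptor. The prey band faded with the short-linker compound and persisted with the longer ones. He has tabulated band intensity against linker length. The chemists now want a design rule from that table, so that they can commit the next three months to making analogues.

Most people would plot those intensities and recommend shorter linkers. However, this class can adsorb to glutathione Sepharose and mask its own inhibition, so the trend may describe how linkers affect sticking. The chemists could spend months optimising the wrong property.

Hold the recommendation. Incubate prey and each compound with unbaited resin, looking for lingering yellow colour or increased prey capture. A failure leaves that compound's potency unknown.

Then rebuild the table using anisotropy. Mix 50 nM Cy5-labelled signal peptide with each isomer at a shared 20 µM, and only afterwards titrate receptor, keeping the other concentrations steady. Starting with bound receptor risks missing compounds that cannot displace it. Include a solvent series and check for quenching artefacts and aggregation.

Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), taking S = F + x + KD, F and x as total peptide and receptor, and r0 and rmax as the two plateaus. Plot the fold increase in apparent KD against linker length, with confidence intervals. This assay detects inhibitors better than it orders them, so if the intervals overlap, keep several linkers in development.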